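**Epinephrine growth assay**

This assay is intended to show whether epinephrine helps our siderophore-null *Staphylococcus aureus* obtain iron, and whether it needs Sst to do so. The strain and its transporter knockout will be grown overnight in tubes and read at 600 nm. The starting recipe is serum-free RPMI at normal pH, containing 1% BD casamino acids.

1. Add 0.2% heat-inactivated horse serum. Otherwise Sst feeds the parent iron without added ligand, creating a gap you could wrongly credit to epinephrine.
2. Run both strains with no ligand, with excess FeCl₃ and with 200 µM norepinephrine to test the baseline.
3. Tune the serum for your casamino acids lot until these give growth of neither, both and only the parent, respectively. The parent now needs added catechol.
4. Measure each strain's OD with epinephrine minus its OD without. Record Sst-dependent use if the parent alone improves.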